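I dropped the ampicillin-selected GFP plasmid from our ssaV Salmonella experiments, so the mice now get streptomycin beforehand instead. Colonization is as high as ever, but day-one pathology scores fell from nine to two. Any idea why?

I'd first suspect the antibiotic switch. After streptomycin, an ssaV mutant can colonize fully yet cause little day-one inflammation despite intact SPI-1.

1. Ampicillin leaves a different microbiota and tends to give earlier, stronger colitis, though the gap varies by colony. Return to 20 mg by gavage 24 hours before infection. The strain must be resistant, so restore the plasmid or its empty vector.
2. The plasmid-free clone may have a SPI-1 defect, or be a mislabeled double mutant. Check its genotype and compare it with the GFP stock in a gentamicin protection assay. If invasion is poor, rederive it from the working stock.
3. Culture conditions may have changed. Use a four-hour subculture in LB with 0.3 M NaCl.

To separate strain from antibiotic, compare both stocks in streptomycin-treated mice. Low scores with both point to the antibiotic. If you must keep streptomycin, confirm 20 to 25 mg was given 24 hours beforehand and follow fecal lipocalin-2 to choose a later endpoint, though colitis may stay mild. Don't pool results across pretreatments.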